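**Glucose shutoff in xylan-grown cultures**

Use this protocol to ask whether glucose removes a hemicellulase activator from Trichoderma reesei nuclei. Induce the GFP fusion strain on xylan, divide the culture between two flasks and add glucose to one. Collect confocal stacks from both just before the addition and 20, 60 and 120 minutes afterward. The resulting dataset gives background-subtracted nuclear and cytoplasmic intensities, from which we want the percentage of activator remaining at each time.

Do not convert brightness directly into percentage remaining. GFP can survive the activator's destruction and apparently stay in the nucleus, leaving bright nuclei and dark cytoplasm while the activator disappears.

1. **Validate the strain.** Test N-terminal and C-terminal fusions for rescue of the deletion, because tag position affects function and brightness.
2. **Pair every stack with frozen biomass.** Harvest both flasks at once, since a later sample may have a different composition. Keep extraction cold and add protease inhibitors.
3. **Separate fusion from free tag.** This is the decisive step. Load roughly 20 µg of each extract for an anti-GFP Western blot, preserving everything between the fusion and free GFP near 27 kDa.
4. **Run three controls.** An untagged strain reveals cross-reactions, a stable fusion helps detect breakdown during handling, and a very small GFP-only load locates free tag. Also image the GFP-only strain, because the evidence for poor passage through nuclear pores is limited.
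5. **Calculate from unsaturated bands.** The intact fraction is the full-length signal divided by all GFP-specific signal in that lane. If it remains high, brightness is an acceptable stand-in. If it drops, calculate percentage remaining as 100 × normalized full-length signal / its value before glucose, normalizing each lane for loading.
6. **Establish location.** Use nuclear fractions for a nuclear percentage, as total extracts pool all compartments.
7. **Cross-check.** Measure target transcripts to compare abundance with output. To examine degradation without new synthesis, start with about 50 µM cycloheximide and compare band loss with fading. Allow for GFP's roughly 30-minute maturation, which makes recently induced samples look too dim.
8. **Report what was measured.** Images alone support persistence of nuclear GFP fluorescence, with intact activator unknown and possibly reduced. No general correction factor exists, and some fusions remain mostly whole, so check each construct separately.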